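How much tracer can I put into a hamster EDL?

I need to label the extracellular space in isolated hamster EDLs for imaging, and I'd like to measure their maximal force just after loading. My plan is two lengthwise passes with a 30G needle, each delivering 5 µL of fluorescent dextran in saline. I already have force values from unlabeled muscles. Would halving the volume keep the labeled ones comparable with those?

Probably not, because the needle is the likelier problem. In rat EDL, expect two such passes to take away roughly 30% of maximal force even when nothing is injected, far beyond what the needle's width implies. A modest saline volume makes no detectable difference. Try one pass or shorter tracks first.

That figure is tentative and may differ in hamsters. Compare intact, dry-needle and saline muscles with identical timing, using 100–200 Hz tetani because twitches can look fine. Then judge your dextran muscles against saline controls with matching tracks.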